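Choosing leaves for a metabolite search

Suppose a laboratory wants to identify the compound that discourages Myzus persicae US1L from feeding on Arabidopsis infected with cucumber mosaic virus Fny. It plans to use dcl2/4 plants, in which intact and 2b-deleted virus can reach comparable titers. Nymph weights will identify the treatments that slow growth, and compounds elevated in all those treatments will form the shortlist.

That shortlist could exclude the compound being sought. Although both viruses slow aphid growth in dcl2/4, only the deletion virus produces the deterrence of ordinary infection. With intact virus in this host, aphids ingest at least as much sap as controls and fail to recover afterward, which suggests toxicity. A deterrent therefore need not be elevated in both treatments.

Classify the treatments before doing any chemistry. Grow Col-0 and dcl2/4 side by side, each with mock, intact and deletion inoculations, and check virus titers. Weigh at least 24 day-old nymphs per treatment before and after five days, calculating growth as (ln final weight − ln initial weight)/days. Transfer every group to healthy Col-0, and compare later growth with that of transferred mocks from the same genotype. Obtain phloem ingestion times from 12-hour electrical penetration graphs of about 15 adults per treatment.

Draw candidates from Col-0 carrying intact virus and from treatments that share its reduced feeding and recovery. Then quantify each candidate and test plants deficient in it.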